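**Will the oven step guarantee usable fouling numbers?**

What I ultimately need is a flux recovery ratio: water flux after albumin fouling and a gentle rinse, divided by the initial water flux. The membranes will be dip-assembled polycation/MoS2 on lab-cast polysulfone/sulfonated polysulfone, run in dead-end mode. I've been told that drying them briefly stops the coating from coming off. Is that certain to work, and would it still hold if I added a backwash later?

It largely prevents visible peeling in your system, which is good reason to do it, though it falls short of a guarantee. Without drying, these coatings can partly detach in water. That matters for your ratio because losing film between the two flux readings raises the second one and looks like excellent cleaning.

Use reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), or PrGO, as the polycation. Drying costs it about 20% of its undried permeability, compared with about 40% for the free polymer, and it swells less.

1. Presonicate PrGO and MoS2 separately, both at 0.5 g/L and about pH 7.
2. Give the negatively charged support 15 minutes in PrGO, a water rinse, 15 minutes in MoS2 and another rinse.
3. Build nine bilayers. Delamination sets in past about twelve.
4. Dry at 60 °C for 10 minutes, leaving some moisture in the support as a precaution against pore collapse. Treat bare controls identically, since their permeability drops too.
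5. Put the membranes in water and look for floating film. You should see little or none. If peeling persists, soak matched dried and undried coupons, and revisit support charge and layer count if the dried ones also shed.
6. Precompress at 60 psi. At 40 psi, record the initial water flux and the rejection of 300 mg/L polyethylene glycol of 3350 Da.
7. Foul, rinse, and repeat both measurements. Flux alone cannot establish that the coating is still there, and a rebound accompanied by a fall in rejection should not be counted as recovery.

Backwashing is untested for these coatings, so assume it could peel even a dried film and watch for fragments if you introduce it. For the present comparison, use PrGO membranes dried for 10 minutes at 60 °C, clean with the gentle rinse, and report each recovery ratio with its before-and-after rejection.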